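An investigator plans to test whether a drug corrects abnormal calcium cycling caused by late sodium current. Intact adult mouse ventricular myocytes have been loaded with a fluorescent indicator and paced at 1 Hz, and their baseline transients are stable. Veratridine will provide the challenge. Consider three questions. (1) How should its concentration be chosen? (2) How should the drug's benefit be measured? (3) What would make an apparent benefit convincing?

(1) Begin around 20 nmol/L and titrate against the number of unpaced transients, which should emerge within minutes. Step up gently if beating stays regular, and step down if hypercontracture threatens. Choosing by channel potency can give at least a hundred times the necessary dose and damage cells beyond rescue. The probable reason is that intact cells accumulate sodium with each beat, which promotes calcium loading through sodium/calcium exchange. Support for the starting value is limited, so verify locally that events persist and cells survive.

(2) Follow each cell through baseline, veratridine, veratridine with drug, and veratridine again, allowing more than two minutes apiece. Record the closing 50 seconds without gaps and count peaks unmatched to logged stimuli. Fractional suppression equals 1 − (mean count with both agents)/(mean count with veratridine only).

(3) Events should rebound after drug withdrawal and decline with a known sodium channel blocker, such as 50 µmol/L lidocaine. The drug should also be checked alone on normal transients. Establishing selectivity requires measuring late current, peak current and exchange separately.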